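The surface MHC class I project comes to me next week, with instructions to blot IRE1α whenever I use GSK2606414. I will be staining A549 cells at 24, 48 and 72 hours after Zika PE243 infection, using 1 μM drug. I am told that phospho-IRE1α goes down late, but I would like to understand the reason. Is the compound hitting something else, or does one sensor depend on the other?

The cause is unsettled: the compound could act off target, or PERK signaling could help maintain late IRE1α phosphorylation. What happens is clear, though. In these cells, the drug blocks PERK throughout and partially lowers phospho-IRE1α at 48 and 72 hours, which an early check misses. Either explanation gives me the same job, which is to blot PERK with phosphorylated and total IRE1α at every staining time. I will credit PERK where it alone is inhibited, as expected at 24 hours, and ascribe later MHC changes to a treatment that lowers phosphorylation of both sensors.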